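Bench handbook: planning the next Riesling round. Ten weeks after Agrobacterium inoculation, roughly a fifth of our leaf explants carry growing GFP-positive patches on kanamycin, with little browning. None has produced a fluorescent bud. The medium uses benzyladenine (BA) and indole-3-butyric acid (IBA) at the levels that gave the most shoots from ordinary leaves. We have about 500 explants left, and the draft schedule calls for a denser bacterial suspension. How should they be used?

The fluorescent patches keep growing without making buds. Cells are therefore being transformed and surviving, which points to a regeneration problem that extra bacteria are unlikely to fix.

1. Leave the inoculum alone and try indole-3-acetic acid (IAA) in place of IBA. Infected tissue under selection can need different hormones from ordinary leaves, and more IBA may accomplish nothing.
2. Prepare 2.5 mg/L BA with 0.3, 0.4 or 0.5 mg/L IAA. Small increments matter because large ones can jump over the response.
3. Assign 150 inoculated explants to each, over at least four plates and separate infection days. Smaller groups could easily miss a 2% response. Use the remainder for the old medium and an uninoculated kanamycin check.
4. Start these hormones at preculture and continue them at every fortnightly transfer, so that buds actually form on the medium being judged.
5. Compare independent GFP-positive shoots per explant inoculated, since patch counts do not predict plants.
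6. Repeat the best treatment. These doses have slender support from a single cultivar, so Riesling may peak elsewhere.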